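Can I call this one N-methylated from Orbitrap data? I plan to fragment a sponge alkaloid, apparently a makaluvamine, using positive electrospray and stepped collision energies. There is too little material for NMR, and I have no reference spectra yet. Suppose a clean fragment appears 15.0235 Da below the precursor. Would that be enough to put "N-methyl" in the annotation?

You could end up naming a methyl group that isn't there. Methyl-free makaluvamine I loses both •CH₃ and CH₄ in positive electrospray at 40 eV on a quadrupole time-of-flight instrument. If your Orbitrap does likewise, that peak cannot discriminate.

Calibrate, then run makaluvamine I and N-methylated makaluvamine A at your energies. The loss counts as support only if A alone shows it, and it still needs independent confirmation. Make the assignment from the precursor formula plus a matching reference spectrum. While that fragment is all you have, leave "N-methyl" out.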